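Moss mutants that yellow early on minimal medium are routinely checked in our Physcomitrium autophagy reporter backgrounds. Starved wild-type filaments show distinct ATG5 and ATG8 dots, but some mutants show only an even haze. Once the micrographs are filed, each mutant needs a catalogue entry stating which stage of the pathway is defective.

Most people would count the dots and enter "recruitment defect." However, a dot requires tight clustering, and a haze can contain abundant protein bound to small, dispersed membranes. Measure binding and lipidation before assigning a stage.

1. Grow fed and starved samples of the mutant and its parent. Copy the tissue age and timing used for microscopy, so that both assays describe the same state.
2. Grind in ice-cold sucrose buffer without detergent, which would dissolve the membranes.
3. Remove debris with two 15-minute spins at 1,600 × g. Set aside some lysate, since reduced abundance or conjugation could mimic reduced binding.
4. Spin the remainder at 137,000 × g for 20 minutes to separate membranes from soluble protein.
5. Blot lysate, supernatant and pellet for ATG12–ATG5 and ATG18, since one protein may be unrepresentative. Confirm separation with a PIP aquaporin and UGPase, using antibodies checked in moss.
6. Calculate (mutant pellet target/PIP) ÷ (parent pellet target/PIP) for starved samples within each experiment. This corrects for recovery and supplies the measurement that images lack.
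7. Run a 13% gel containing 6 M urea to separate ATG8–PE from free ATG8. Include an atg5 null, which lacks the lipidated band. Start near 30 minutes, then run a time course with and without concanamycin A to distinguish production from degradation.
8. Assign the stage from both readouts. A low ratio with unchanged totals supports faulty recruitment or retention. A ratio near or above one with less ATG8–PE suggests a block after association, at or before lipidation. If both are preserved, suspect an assembly defect, because lipidation does not prove normal initiation.
9. State the limits. The pellet mixes many membranes and may contain aggregates. Use flotation or detergent controls to test aggregation, and immunoelectron microscopy before claiming a phagophore location.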